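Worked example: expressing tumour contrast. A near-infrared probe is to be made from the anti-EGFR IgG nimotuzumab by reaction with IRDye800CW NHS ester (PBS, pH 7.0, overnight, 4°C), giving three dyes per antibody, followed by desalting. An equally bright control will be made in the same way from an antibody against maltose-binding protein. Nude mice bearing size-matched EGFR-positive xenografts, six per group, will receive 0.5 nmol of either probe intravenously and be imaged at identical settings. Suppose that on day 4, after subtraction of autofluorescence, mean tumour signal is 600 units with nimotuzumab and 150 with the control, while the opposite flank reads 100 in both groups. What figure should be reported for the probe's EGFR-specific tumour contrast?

Tumour signal includes receptor-bound antibody and IgG retained through leaky vessels and poor drainage. The raw tumour-to-flank ratio of 600/100, or 6, includes both. The control gives 150/100, or 1.5, and estimates the nonspecific part.

That comparison could mislead if the antibodies cleared differently. To explain the result, however, passive retention of nimotuzumab would have to be four times that of the control. Equal brightness, matched tumours and identical flank signals argue strongly against this. Nimotuzumab also does not appreciably bind mouse EGFR, so normal tissues should not drain the dose. Any residual free dye clears largely within hours to a day, leaving little by day 4.

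Saturation is the other consideration. The 0.5 nmol dose is about 75 µg of IgG. A tumour of roughly 0.2 g taking up 10–20% of the dose per gram would hold 10–20 pmol. Roughly 10⁸ cells with 10⁵–10⁶ receptors each would offer about 20–200 pmol of sites. The tumour therefore cannot exhaust the dose, although some receptors, particularly near vessels, may saturate. That would limit the use of brightness to measure receptor density, but would not invalidate the contrast observed at this dose.

The figure to report is a fourfold EGFR-specific contrast on day 4, calculated as (600/100)/(150/100). The underlying tumour-to-flank ratios of 6.0 and 1.5 should accompany it. Expressed as a difference, about 450 units, or 75% of the tumour signal, is attributable to EGFR targeting.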